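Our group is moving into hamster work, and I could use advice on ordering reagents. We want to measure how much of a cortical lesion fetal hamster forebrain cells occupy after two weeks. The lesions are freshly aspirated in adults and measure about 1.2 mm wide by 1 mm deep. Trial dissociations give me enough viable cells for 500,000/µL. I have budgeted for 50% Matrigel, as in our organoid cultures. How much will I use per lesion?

You will probably use only about 0.33 µL of stock, because I would start at one part Matrigel to four parts medium. Your lesion holds π × 0.6² × 1, or 1.13 µL. Add roughly 0.5 µL for fluid absorbed by the tissue, and take a fifth of the total. Prepare extra for pipetting losses.

Your organoid recipe keeps protein above the 3-4 mg/mL recommended for firmness. A 1:4 blend has only around 2 mg/mL, yet it can set and retain a dense suspension inside cortex, perhaps because the walls and cells share the load. Raising the proportion offers no insurance. Even at 1:3 or 1:2, grafts tend to vary in size and leave spaces along the host edge. At 1:5, expect less tissue, though possibly more vessels.

Mix it cold, load once bleeding has ended, and give it 10-30 minutes before covering.

This advice rests on limited mouse work, and not every lab sees the same thing. Try 1:3, 1:4 and 1:5 in your hamsters, then choose by graft area, consistency and edge contact, scoring vessels separately.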